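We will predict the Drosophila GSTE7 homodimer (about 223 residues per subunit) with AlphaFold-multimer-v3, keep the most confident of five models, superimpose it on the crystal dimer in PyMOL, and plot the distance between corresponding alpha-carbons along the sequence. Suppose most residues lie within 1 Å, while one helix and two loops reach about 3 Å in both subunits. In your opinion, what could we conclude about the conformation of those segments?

Let's imagine we announce that these three segments have a different backbone shape, and turn out to be wrong, although the confidence scores and overall fit looked excellent. Working backwards, the weak step is reading the plot. It measures where each alpha-carbon sits after one global fit, which mixes changes of shape with changes of position.

Could a poor fit create the peaks? That is unlikely, because most residues in the dimer agree within 1 Å, and any sensible core alignment should give nearly the same picture. But a good fit still cannot separate shape from position. If we draw a 20 Å helix and tilt it by about 9 degrees around one end, the other end moves about 3 Å with no internal change. A loop can likewise swing on its hinges. Because hydrogen bonds tightly constrain a helix, rigid movement is its likeliest explanation, while the loops could go either way.

We might also mistake the difference for motion in solution. Lattice contacts, bound ligand or prediction error could each produce 3 Å at the surface. Seeing it in both subunits adds little reassurance, since AlphaFold usually returns nearly symmetric homodimers and the crystal subunits may be related by symmetry too.

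So we can conclude that the prediction reproduces the fold and dimer arrangement, but places one helix and two loops up to about 3 Å differently relative to the core. We cannot yet say that their internal conformation differs. To decide, we superimpose each segment on its own and compare phi and psi angles. A local RMSD of roughly 0.5 Å or less, with matching internal angles, indicates rigid displacement, whereas a persistent mismatch indicates reshaping. We then check local pLDDT, electron density, ligands and crystal contacts before assigning a cause.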